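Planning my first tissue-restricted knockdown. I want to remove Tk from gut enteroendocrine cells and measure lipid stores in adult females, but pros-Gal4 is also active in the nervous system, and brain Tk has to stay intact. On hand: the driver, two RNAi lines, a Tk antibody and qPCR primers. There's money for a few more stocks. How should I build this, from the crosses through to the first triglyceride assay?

I'd combine pros-Gal4 with nSyb-Gal80 (R57C10-Gal80) to protect neurons and tub-Gal80ts to restrict knockdown to adults. Buy both, plus UAS-GFP and the matched background control for each RNAi. Since pros-Gal4 is on the third chromosome, choose Gal80 insertions on the X or second, and allow two to three months to build a balanced stock.

First cross that stock to UAS-GFP and inspect the gut, brain and nerve cord after induction. Co-stain for Tk and confirm that the Tk neurons are GFP-negative, since a Gal80 line may be too weak for your driver in some cells it nominally covers. If GFP persists there, another promoter active in those neurons may do better, so test elav-Gal80 the same way. Some enteroendocrine cells express nSyb, so check that gut expression survives. If it doesn't, again try elav-Gal80. A gut-biased Tk-Gal4 is the alternative if pros proves too broad, but needs the same checks.

Cross driver virgins to each RNAi line and its background control, and cross each RNAi to w1118 to control for leak. Raise them at 18°C at matched density. Let the adults mate and mature for four or five days, then move all genotypes to 29°C for seven days, flipping every two days. Keep diet and mating status identical, as both strongly affect female lipid stores.

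Validate before measuring fat. Run qPCR on three or four replicates of about 15 midguts, with heads separately, aiming for at least 70% knockdown in the gut and none in heads. Stain guts, brains and cords for Tk too, since qPCR can miss losses in a few neurons. If a long hairpin works weakly, add UAS-Dicer-2.

For triglycerides, collect six to eight groups of five females per genotype from independent crosses, at the same time of day. Homogenise each in 100 µl of cold PBS with 0.05% Tween, reserve some for protein, and heat the rest for 10 minutes at 70°C. Use a glycerol-based assay with and without lipase, subtract the free glycerol, and report per fly and per protein. Don't spin before digestion, because the fat floats.

Trust an effect that appears with both RNAi lines. I'd also stain midguts with BODIPY, since gut Tk loss raises enterocyte lipid, which whole-fly measurements can miss.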